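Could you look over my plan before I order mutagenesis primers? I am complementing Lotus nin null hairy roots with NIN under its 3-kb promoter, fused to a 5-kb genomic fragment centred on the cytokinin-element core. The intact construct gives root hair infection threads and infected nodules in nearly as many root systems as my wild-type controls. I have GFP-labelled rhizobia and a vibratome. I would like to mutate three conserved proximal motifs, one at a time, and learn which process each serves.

Your enhancer fragment already carries more than 2 kb of native sequence on each side of the core, and it rescues both processes close to wild type. Motif mutations can mislead when an enhancer is trimmed until it barely suffices, as with the 1-kb NIN region, because a motif can then look essential for a process that a longer fragment supports without it. Your construct does not have that weakness, so order the primers and proceed.

1. Make each mutation in your existing construct and verify it by sequencing. Keep everything else identical so that differences can be assigned to the motif.

2. Transform nin null plants with the three variants, the intact construct and an empty vector in the same batch. Include wild-type plants with empty vector as the reference for full rescue.

3. Identify transgenic roots by your transformation marker, inoculate them together, and score all groups at matched times.

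4. For each process, divide the number of transgenic root systems showing it by the number examined. Report root hair infection threads, any nodules and infected nodules separately.

5. Count total and GFP-positive nodules. Subtract the second count from the first to obtain uninfected nodules, and section examples of both kinds to confirm the scoring.

6. Read each variant against the intact construct. Loss of threads with nodules retained points to a role in infection, while loss of both means that both depend on the motif in this construct. If you have a background that forms nodules but is defective in infection, cross-check the infection effects there.

Describe your conclusions as requirements of the transgene in hairy roots. The native locus may tolerate a mutation better, so a claim of absolute necessity would need an edit at the endogenous site. For the question you are asking now, your design is sound.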